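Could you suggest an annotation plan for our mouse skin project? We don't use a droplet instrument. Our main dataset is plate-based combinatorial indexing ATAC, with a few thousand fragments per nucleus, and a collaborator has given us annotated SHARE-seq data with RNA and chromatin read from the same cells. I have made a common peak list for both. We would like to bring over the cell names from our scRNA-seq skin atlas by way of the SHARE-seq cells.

Use SHARE-seq as the bridge, but give it gene activity scores. At your depth, most peaks read zero in each nucleus, and pooling by gene can improve labels despite dropping distal enhancers, probably by reducing noise.

In both datasets, sum fragments over each gene and its upstream 2 kb, and normalize alike. Build Seurat's bridge ATAC reduction on that matrix, project your nuclei and transfer the names.

The gain is not established for your platform, so hold out some SHARE-seq cells and compare mean per-type error against peaks. That check will miss batch effects.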